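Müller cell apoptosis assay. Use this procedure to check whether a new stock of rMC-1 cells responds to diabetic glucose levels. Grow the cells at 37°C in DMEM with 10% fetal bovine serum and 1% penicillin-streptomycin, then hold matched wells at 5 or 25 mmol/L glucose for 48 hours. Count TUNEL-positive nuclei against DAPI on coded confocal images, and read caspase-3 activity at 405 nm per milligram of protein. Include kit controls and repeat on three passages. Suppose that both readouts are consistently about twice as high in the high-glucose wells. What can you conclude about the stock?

Let's follow the glucose first. The extra 20 mmol/L adds about 20 mOsm/kg to a medium already above 300, a rise of roughly 6%. Cells readily compensate for a change that small, and osmotic apoptosis generally takes something nearer 100 mOsm/kg or more. These cells would have to be unusually sensitive for osmolarity alone to double their death. A well with 5 mmol/L glucose plus 20 mmol/L mannitol would test that for a mechanistic claim, but we don't need it to interpret a stock check.

The cells also consume glucose, and a dense culture could use much of the 5 mmol/L over 48 hours. Starvation would tend to raise death in our controls and shrink the difference. The high-glucose wells could keep producing lactate for longer, but they would need substantial overgrowth and acidification for that to explain the result, which is unlikely in ordinary subconfluent wells.

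Now we follow a dying cell. It activates caspase-3, fragments its DNA and may detach, so washing can remove it before either measurement. That loss would usually make us undercount apoptosis. To create a false doubling, the controls would have to lose a much larger share of their dying cells in every passage, and we have no reason to expect that. What remains is divided by nuclei or protein, which accounts for differences in cell number. TUNEL can also label necrotic cells, but the matching rise in caspase activity, measured by separate chemistry, supports apoptosis.

We can conclude that the stock passes the check: 25 mmol/L glucose for 48 hours reproducibly produces about twice the apoptosis seen at 5 mmol/L. It is suitable for high-glucose experiments under these conditions, although this assay does not identify the pathway responsible.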